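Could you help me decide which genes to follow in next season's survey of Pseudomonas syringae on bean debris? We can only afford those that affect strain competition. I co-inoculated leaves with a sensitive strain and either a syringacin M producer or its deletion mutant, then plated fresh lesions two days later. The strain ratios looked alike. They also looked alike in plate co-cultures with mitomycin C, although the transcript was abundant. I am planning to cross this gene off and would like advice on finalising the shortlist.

A shortlist drawn up now could omit a gene that matters once leaves dry out and are wetted again. Syringacin M has no known dedicated lysis gene, so even strongly induced cells probably retain it. Drying frees the protein, apparently from dying producers, and suppression develops as the survivors regrow. Neither of your assays included that cycle.

Run this test before deciding.

1. Repeat both co-inoculations and excise the lesions after two days.
2. Dry them for two days in a sealed container over saturated MgCl₂, at about 33% relative humidity. Keep undried controls for both mixtures.
3. Mist the tissue and hold it for two days at 100% humidity and 25°C.
4. Count both strains selectively, using replicate lesions before drying, after drying and after regrowth.
5. Compute log10(sensitive CFU with mutant / sensitive CFU with producer) within each treatment, because drying also kills bacteria directly.

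Keep the gene if that value becomes reliably positive after regrowth. The evidence is limited to one strain pair on discs and in detached lesions, so your survey must still establish its importance outdoors.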